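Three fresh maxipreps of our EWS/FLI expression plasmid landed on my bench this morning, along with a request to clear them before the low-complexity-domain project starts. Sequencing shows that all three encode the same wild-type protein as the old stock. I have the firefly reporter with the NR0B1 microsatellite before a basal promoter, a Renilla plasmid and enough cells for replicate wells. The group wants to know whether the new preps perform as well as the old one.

My first thought is whether this stripped-down reporter could give me a false negative. It can when the EWS domain is mutated, because an altered protein may barely activate a lone repeat while working well on the native promoter. If I were classifying mutants, I would need both designs.

These tubes all encode wild type, though, and wild type activates the isolated repeat. There is no altered domain whose need for promoter context could differ between samples. The usual reporter will do.

I will transfect equal amounts of each prep and the old stock side by side, with empty expression vector as the baseline, and repeat this on separate days. For each, I will divide firefly by Renilla and then by the empty-vector ratio to get fold induction. A prep passes if it falls within the replicate variation of the old stock. If one comes out low, I will check DNA concentration, purity and protein expression, and remake it if necessary. Cloning a native promoter would add nothing to this decision.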